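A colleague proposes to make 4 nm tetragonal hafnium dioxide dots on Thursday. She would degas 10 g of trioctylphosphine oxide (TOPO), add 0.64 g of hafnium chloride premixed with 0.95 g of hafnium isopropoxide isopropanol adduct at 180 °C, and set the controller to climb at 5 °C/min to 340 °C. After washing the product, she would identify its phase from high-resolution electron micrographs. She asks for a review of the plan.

Mixing first and heating afterward is the standard routine, but with these precursors in TOPO it yields monoclinic rods at her ramp rate. Reaching 340 °C eventually is not enough. The solvent must be there when the powder arrives, which gives near-round dots of about 4 nm. Their diffraction pattern indicates the tetragonal phase, with cubic difficult to rule out.

She should keep her quantities, seal the mixed powder in a transfer vessel in the glovebox, and heat the degassed TOPO alone to 340 °C under argon. She should then tip in the powder against an argon counterflow while stirring hard. A fume hood and shield are needed for the rapid release of flammable, corrosive vapor. Two hours, followed with aliquots, is a starting point for the hold. Cooling to about 80 °C, washing with acetone and centrifuging completes the preparation.

Her analysis also needs changing, because high-resolution imaging can convert the dots to monoclinic while she watches. Thursday's run should go ahead with hot addition, powder X-ray diffraction for phase, and low-dose microscopy for shape.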